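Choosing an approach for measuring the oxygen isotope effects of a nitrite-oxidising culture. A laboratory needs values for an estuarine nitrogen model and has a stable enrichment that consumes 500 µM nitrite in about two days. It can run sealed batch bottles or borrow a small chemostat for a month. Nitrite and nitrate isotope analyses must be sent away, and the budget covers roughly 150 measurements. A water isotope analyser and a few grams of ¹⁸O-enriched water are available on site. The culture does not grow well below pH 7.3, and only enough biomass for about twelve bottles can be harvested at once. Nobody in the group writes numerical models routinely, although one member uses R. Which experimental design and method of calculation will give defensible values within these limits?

I would use sealed batch bottles in three waters of different δ¹⁸O and analyse them by regression in R. A chemostat would spend much of the month settling, and its long residence time favours oxygen exchange between nitrite and water.

Run three live bottles each in ordinary water and at about +50 and +100‰, plus a cell-free control for each water, leaving enough biomass for killed controls. Adding 100‰ takes about 0.23 g of 97 atom % water per litre. Use 500 µM nitrite, buffer near pH 7.8 to slow exchange, and leave ample air headspace. Wash the cells to remove old nitrate, and measure every bottle's water on site.

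Sample at the start, at roughly 25, 50 and 75% consumption, and at completion, timing this by colorimetric nitrite assays. Four nitrite and four nitrate samples per live bottle, omitting initial nitrate and final nitrite, use 72 measurements. Allow about 30 for controls, starting nitrate and standards, and keep the rest for a second harvest. Filter immediately, freeze nitrite aliquots at high pH as the receiving laboratory directs, and treat nitrate aliquots with sulfamic acid. Store nitrite standards alongside the samples.

First regress final nitrate δ¹⁸O on water δ¹⁸O. The slope should be near one third, and any excess gives the exchanged fraction as (3 × slope − 1)/2. If exchange is negligible, obtain the nitrite isotope effect by regressing ln(1 + δ/1000) on the log of the fraction remaining, expecting an inverse effect. The water incorporation effect follows from the final nitrate, which takes two oxygens from nitrite and one from water. Calculate each bottle separately and report confidence intervals and your sign convention.

If the nitrite slopes differ between waters, fit a short oxidation and exchange model using deSolve, with the controls setting the abiotic rate. Fit each bottle separately and pool only if the estimates show no trend with water δ¹⁸O, because the label magnifies any error in modelling exchange and the isotope effects absorb it. If a trend persists, favour the ordinary-water values for your estuarine model and test it across the full range, since they may be biased too. Borrow the chemostat only if you specifically need values at low, steady nitrite concentrations.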